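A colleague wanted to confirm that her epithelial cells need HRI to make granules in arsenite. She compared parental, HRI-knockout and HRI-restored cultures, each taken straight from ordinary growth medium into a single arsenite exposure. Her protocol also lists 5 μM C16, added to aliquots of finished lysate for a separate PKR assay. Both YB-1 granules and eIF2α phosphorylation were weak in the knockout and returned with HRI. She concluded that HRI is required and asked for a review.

Her conclusion is sound. The mention of C16 deserves a brief look, because an hour of pretreatment at that concentration can leave living cells almost unable to form granules while eIF2α phosphorylation stays high. This can happen even with arsenite, whose main kinase is not the drug's nominal target. The loss accompanies movement of HuR and TIA-1 out of the nucleus, as it does after actinomycin D or recent recovery from arsenite. In those circumstances, one compares the nuclear to cytoplasmic HuR ratio with controls before interpreting the images.

Here, however, C16 touched only lysates. It could not have redistributed anything in the imaged cells, which had received no inhibitor and no earlier stress. There is no reason to add a HuR dose series or a washout.

She should finish the usual analysis, calculating total YB-1 granule area times granule intensity above local cytoplasm for each cell and summarizing by independent culture. Phosphorylation and granules fall together and are rescued together, so she can report that HRI drives this response.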